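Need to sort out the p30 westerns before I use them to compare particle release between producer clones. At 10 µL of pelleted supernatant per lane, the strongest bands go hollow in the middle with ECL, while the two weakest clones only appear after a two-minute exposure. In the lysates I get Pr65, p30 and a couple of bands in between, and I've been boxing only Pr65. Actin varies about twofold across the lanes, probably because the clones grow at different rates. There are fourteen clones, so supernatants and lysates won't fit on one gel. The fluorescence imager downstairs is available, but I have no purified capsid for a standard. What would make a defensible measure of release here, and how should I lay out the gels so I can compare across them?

Use the fluorescence imager and report release as supernatant p30 divided by total Gag (supernatant plus lysate), scaling each signal by the fraction of the culture loaded. Count Pr65, the intermediates and p30, since boxing only Pr65 confuses processing with release. This relative measure needs no purified capsid.

The hollow bands mean exhausted ECL substrate and can't be quantified. Run twofold dilutions of your strongest and weakest clones to find the linear range, then adjust loading and correct for it.

Seed equal cell numbers, change the medium and collect supernatant and cells together 16 to 24 hours later. The ratio largely cancels growth differences, so don't also divide by actin. Use a total protein stain to check loading and transfer.

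Keep each clone's supernatant and lysate on the same gel. Three 15-well gels will each hold up to five pairs, a ladder and four dilutions of a pooled reference. Process them together and convert signals to reference units using each gel's curve. Freeze enough reference aliquots for three independent harvests, and shuffle the clones between gels each time.

Report supernatant p30 per cell as well, because the most efficient releaser may not be your best producer.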